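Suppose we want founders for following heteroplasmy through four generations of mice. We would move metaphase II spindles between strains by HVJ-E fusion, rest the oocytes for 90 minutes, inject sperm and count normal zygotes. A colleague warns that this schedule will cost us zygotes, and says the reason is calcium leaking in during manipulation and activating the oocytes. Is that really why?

That explanation is only possible. Ageing or injection injury after fusion could also account for the loss.

Reason from the timing instead. Oocytes resting after transfer have no sperm yet, and some resume meiosis anyway. Fertilization is lower than with injection first, which stays near injection-only levels. Choosing the order therefore needs no settled mechanism: inject the intact recipient, then exchange spindles immediately.

Labs get differing results, so run both orders beside injection-only controls, dividing normal zygotes by surviving oocytes. If injecting first consistently wins, make your founders that way.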